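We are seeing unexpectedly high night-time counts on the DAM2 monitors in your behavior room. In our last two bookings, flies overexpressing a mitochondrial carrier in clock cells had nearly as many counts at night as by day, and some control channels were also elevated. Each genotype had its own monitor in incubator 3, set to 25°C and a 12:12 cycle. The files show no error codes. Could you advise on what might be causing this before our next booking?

Since some controls were also affected, the first thing to suspect is a night-time disturbance in incubator 3, most likely stray light or a timer fault, followed by temperature swings or vibration. None of these would produce an error code. Your overexpression phenotype may still be real, but with one genotype per monitor it can't be separated from shelf position or a faulty unit.

Please plot the raw counts by channel, along with the light sensor column if your files have one. Simultaneous spikes across monitors suggest door openings or vibration, while elevated neighboring channels suggest local light or heat. The same channels running high in both bookings would point to hardware. Counts that climb late in the run suggest drying food, or larvae if you used mated females.

Before your booking, we should run those monitors for 48 hours with empty tubes and a light and temperature logger beside them. Any counts would implicate the equipment, and the logger will show whether we need to fix the timer, seals or temperature control. It is also worth covering indicator LEDs.

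For the next run, use fresh food and mix the genotypes, including both parental controls, within every monitor. If possible, put a duplicate set in another incubator. If only the overexpressing flies stay active at night in both, you can treat the effect as biological. Before attributing it to the carrier, check that it differs from UAS-lacZ and UAS-luciferase under the same driver, because with tim-Gal4, at least, even unrelated proteins can shift day/night activity.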